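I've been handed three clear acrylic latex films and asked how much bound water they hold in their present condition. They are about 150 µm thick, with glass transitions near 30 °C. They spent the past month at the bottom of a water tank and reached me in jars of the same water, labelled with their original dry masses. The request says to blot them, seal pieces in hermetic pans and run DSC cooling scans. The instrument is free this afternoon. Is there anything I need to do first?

My worry would be water that hasn't had time to enter the polymer. That arises when dry film first meets water in the pan: bound water reads low, and its freezing peak can be missing despite thermal cycling. Such films need about a week of immersion beforehand.

These have already had a month underwater and arrived wet, so I can go ahead today. I'll blot, weigh and seal each piece, heat, cool and heat, then integrate the next cooling scan. Bound water is wet mass minus dry mass minus free water.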